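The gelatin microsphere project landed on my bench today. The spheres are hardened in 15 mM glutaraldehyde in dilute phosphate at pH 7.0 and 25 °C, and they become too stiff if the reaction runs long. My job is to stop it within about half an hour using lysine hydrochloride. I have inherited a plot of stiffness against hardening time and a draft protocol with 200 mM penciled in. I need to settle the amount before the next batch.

I should start at 50 mM for 30 minutes, then wash, since roughly a quarter of the reaction may remain. The penciled dose brings four times the chloride, and salt appears to slow this reaction enough that 200 mM can lag behind even 20 mM.

The evidence for that optimum is thin, so I will check it in sphere-free buffer containing our glutaraldehyde. I need replicates of pH-adjusted lysine hydrochloride at 20, 50, 100, 150 and 200 mM, plus 50 mM with 150 mM NaCl. If that last mixture slows toward the 200 mM curve, salt contributes.

I will read baseline-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours. Dividing every reading by the late plateau shared by the high doses gives apparent conversion. I want the highest value within my half hour, because overnight readings hide delays.

Color misses colorless adducts, so I will also assay residual aldehyde, trust that assay if they disagree, and confirm that washed spheres stop stiffening.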